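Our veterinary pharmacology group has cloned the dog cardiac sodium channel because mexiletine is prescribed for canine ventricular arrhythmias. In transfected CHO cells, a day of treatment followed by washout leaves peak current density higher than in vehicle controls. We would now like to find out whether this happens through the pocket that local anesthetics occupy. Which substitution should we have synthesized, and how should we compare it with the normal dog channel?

A drug can rely on one residue to block a channel and on another to increase its current over many hours. In human Nav1.5, F1760 is the main determinant of acute block, yet mexiletine's slow enhancement persists in F1760A and is lost in Y1767A. The familiar phenylalanine mutant could therefore give you a misleading negative answer.

Align the dog and human proteins, find the tyrosine corresponding to Y1767, and order its alanine substitution first. Add the F1760A equivalent if funds permit.

Expose sister dishes from every transfection, including wild type, to vehicle or 100 µM mexiletine for 24 hours. After washing, measure peaks in approximately 15 mM external sodium, holding near −140 mV and verifying full availability. Calculate drug-to-vehicle density ratios, then test whether treatment interacts with construct in a model that nests cells within transfections.

The human evidence is limited, and the dog channel needs its own test. A ratio falling to one would favor involvement of the pocket, but examine baseline current and gating for signs that the mutation has other effects.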